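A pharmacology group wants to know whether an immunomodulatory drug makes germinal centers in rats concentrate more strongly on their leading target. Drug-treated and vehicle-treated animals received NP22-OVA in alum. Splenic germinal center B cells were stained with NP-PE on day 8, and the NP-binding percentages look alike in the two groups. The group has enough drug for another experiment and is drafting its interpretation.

**Question 1. Do these data show that the drug leaves competition alone?**

No. Such a heavily loaded carrier gives NP-specific cells a large avidity advantage. Expect their OVA-specific rivals to be scarce even with vehicle, leaving little ground for the leader to gain. Staining for NP alone also leaves those rivals uncounted.

**Question 2. How should the next experiment be built?**

The decisive change is to reduce hapten loading until both specificities coexist.

1. Combine NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at molar ratios of 1:1, 5:1 and 10:1. Leave overnight at room temperature, clear the precipitate and dialyze against PBS.
2. Calculate NP per OVA as (A430/4230)/(A280/30590), aiming near 3 and 9.
3. Try each batch in untreated rats, starting from the mouse regimen of 100 µg intraperitoneally, 1:1 with alum, read on day 8. Keep one OVA-led and one NP-led conjugate, each with a readily detectable minority. The switch may lie elsewhere in rats.
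4. Give each conjugate to drug and vehicle groups.
5. Make fresh tetramer from singly biotinylated OVA and streptavidin-PE at 4.1:1 molar, for two hours on ice. Stain it and NP-PE in separate tubes, gating live germinal center B cells with markers validated for rats.
6. Divide each rat's normally leading frequency by its normally trailing one, and compare treatments. Report both frequencies, their sum and germinal center size too.

**Question 3. What would establish stronger focusing?**

The drug should favor OVA where OVA normally leads and NP where NP leads. Favoring one target throughout suggests a repertoire or antigen-specific effect. Check naive precursors, serum IgG1 against both targets, and OVA epitope accessibility by ELISA. Support for the approach comes from a single mouse gene at day 8, so the rat pilot is essential, and later selection remains untested.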